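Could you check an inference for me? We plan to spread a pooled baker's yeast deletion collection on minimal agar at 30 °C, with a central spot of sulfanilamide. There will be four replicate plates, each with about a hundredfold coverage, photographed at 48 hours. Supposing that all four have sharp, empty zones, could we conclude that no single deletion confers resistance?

Not from those photographs. You would be judging handicapped cells once, at a time suited to healthy ones, and a late response is indistinguishable from none until it arrives. Mouse researchers meet this in certain mutants whose uterus becomes receptive a day late. An implantation signal given on the normal day fails, making rescue seem impossible, though it works the next day.

On your plates, a resistant mutant may still be held back by the drug long after the outer lawn has filled in. You could then dismiss genes that really do protect. Coverage and replication wouldn't help, since every copy would be equally late.

In E. coli, sulfonamide plates need about a week for resistant colonies to emerge, even though 48 hours is enough for other drug classes. I can't promise that yeast behaves alike, so check. Keep the plates from drying and follow them for at least seven days beside parent-only plates, which reveal spontaneous mutants and fading inhibition. Choose your endpoint when the library's lead over those controls stops growing. Call an empty zone at 48 hours "inconclusive", and one that stays empty "no resistance detected under these conditions".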